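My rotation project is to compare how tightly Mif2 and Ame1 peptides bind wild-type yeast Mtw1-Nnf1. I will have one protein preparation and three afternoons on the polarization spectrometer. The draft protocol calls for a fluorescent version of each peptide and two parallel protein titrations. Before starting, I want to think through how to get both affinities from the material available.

Do I need two working tracers? These peptides compete for the protein, so one will do, and using one to report on the other is established for this very system. That matters because a weaker tracer would eat up my preparation, and labeling is known from hands-on work to leave some peptides insoluble.

I will dilute each conjugate, compare fluorescence before and after a spin, and test the supernatant for saturable, displaceable binding. That tells me only which tracers are usable. If both behave, I can follow the draft.

If, say, labeled Ame1 fails and Mif2 passes, I will titrate 0 to 4 µM protein, with its site exposed, into 0.1 µM Mif2 tracer. Assuming a Kd around 0.4 µM, I will then hold protein at 0.4 µM and add plain Ame1 from 0 to 40 µM. I need a sigmoidal descent with Ame1 and a flat line with a nonbinder.

Calorimetry can give affinities several-fold weaker, so I will present my competition fit as approximate. Plain Ame1 goes into every later session as my positive control.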